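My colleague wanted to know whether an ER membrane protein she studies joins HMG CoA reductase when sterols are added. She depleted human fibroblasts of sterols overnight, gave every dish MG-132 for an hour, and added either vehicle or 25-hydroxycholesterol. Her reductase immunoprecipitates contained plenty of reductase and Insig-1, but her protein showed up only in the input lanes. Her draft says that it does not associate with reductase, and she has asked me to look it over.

Repeat the experiment with a short sterol treatment and no MG-132 before rejecting this protein. The drug can protect reductase and raise the amount of bound Insig-1 while lowering the amount of UBIAD1, another real partner. Your controls could therefore look excellent while your candidate was being lost. Treating every dish alike does not fix this, since the drug can shrink the sterol response itself.

I suggest the following procedure.

1. Deplete the cells for 16 hours in medium containing 10% lipoprotein-poor serum, 10 µM compactin and 50 µM mevalonate.
2. Set up a vehicle and sterol pair without inhibitor. Beside it, run a pair pretreated for one hour with 10 µM MG-132, as some partners do benefit. If cells are limited, keep the drug-free pair.
3. Give vehicle or 1 µg/ml 25-hydroxycholesterol in the same medium for 45 minutes at 37°C. Leave out geranylgeraniol and extra mevalonate, because plentiful isoprenoids send UBIAD1 to the Golgi.
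4. Lyse cold in 1% digitonin with protease inhibitors, and precipitate reductase. Use sterol-treated lysate for the control IgG. Accept some reductase loss, and pool more dishes if the band is faint.
5. Blot for reductase, Insig-1, UBIAD1 and your candidate. Subtract background from each partner band and divide by the precipitated reductase signal.
6. Confirm that both Insig-1 and UBIAD1 rise with sterol in the drug-free pair before interpreting your candidate.

The evidence behind my concern is thin. It covers one partner in one cell line and indicates weaker binding, without establishing complete loss. Stabilized reductase might make enough isoprenoid to displace UBIAD1, but that explanation is unproven. Your protein may truly not bind, and the parallel pairs will show whether the drug matters for it.

For now, please change the draft to say that association was not detected in proteasome-inhibited cells.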